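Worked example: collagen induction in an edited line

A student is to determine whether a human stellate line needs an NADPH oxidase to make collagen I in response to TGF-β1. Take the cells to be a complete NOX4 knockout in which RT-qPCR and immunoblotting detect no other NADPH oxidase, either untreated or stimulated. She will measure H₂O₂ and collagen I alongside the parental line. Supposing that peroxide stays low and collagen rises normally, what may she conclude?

Begin by asking which oxidases remain in the knockout, under both resting and stimulated conditions. The answer determines whether deleting one gene is a fair test of the family.

A single deletion misleads when a second enzyme is available. In cultured human liver stellate cells, NOX1 can maintain activation after NOX4 is lost, even though its expression does not increase and the induced peroxide rise is gone. Any detectable oxidase would therefore need to be silenced transiently before independence was claimed. Results on this point differ among labs, which is why the profile must be checked in the cells actually being used.

The student's profile shows no other oxidase in either condition. Nothing is there to take over, and a further knockdown would have no target.

She should run the ordinary comparison, using vehicle or 2 ng/mL TGF-β1 and measuring H₂O₂ at 24 hours and collagen at 48. Peroxide is reported per milligram of protein per hour. With low rates and normal induction, she can conclude that collagen induction in this line does not require an NADPH oxidase.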